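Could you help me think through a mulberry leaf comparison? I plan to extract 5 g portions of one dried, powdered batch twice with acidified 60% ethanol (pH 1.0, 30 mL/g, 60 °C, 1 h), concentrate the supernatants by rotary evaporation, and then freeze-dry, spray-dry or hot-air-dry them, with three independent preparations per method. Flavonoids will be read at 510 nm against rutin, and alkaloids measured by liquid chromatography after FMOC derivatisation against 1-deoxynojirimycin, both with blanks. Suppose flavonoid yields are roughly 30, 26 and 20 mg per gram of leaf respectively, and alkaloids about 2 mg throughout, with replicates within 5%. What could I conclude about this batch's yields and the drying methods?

The obvious reading is that freeze-drying preserves flavonoids best, with spray-drying about 13% lower and hot air 33% lower, both beyond your replicate scatter. Could two extractions leave enough in the residue to mislead you? Powdered leaf extracts readily in warm aqueous ethanol and retains roughly 3 to 5 mL of each 30 mL, so only a few percent of the dissolved material should remain after two rounds. That shortfall also precedes drying and affects every method equally. The reading therefore holds. This batch yields about 30, 26 and 20 mg rutin equivalents per gram respectively, and about 2 mg of alkaloids per gram however you dry the extract.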